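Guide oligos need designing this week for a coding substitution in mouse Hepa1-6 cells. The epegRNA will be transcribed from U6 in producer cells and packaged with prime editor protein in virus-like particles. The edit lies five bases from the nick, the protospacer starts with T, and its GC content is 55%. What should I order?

The promoter prefers a starting base that my target lacks, which tempts me to tack one on. But whatever I add for synthesis is still there when the molecule has to work, and a small, fleeting dose leaves little margin for a slightly worse molecule.

The epegRNA is already thought to hold Cas9 less tightly than an ordinary guide does. An overhanging G probably loosens that further, and the recipient cells can't supply replacements. By habit alone I could lose three- to fivefold in editing, although the cost depends on the target.

So the spacer stays at 20 nucleotides. I'll order the native version beginning with T, plus G followed by positions 2–20, and inspect the overhangs for a stray G. The 21-mer will serve only as a comparator. I'll make the particles side by side and choose on correct, indel-free edits at matched doses below saturation.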